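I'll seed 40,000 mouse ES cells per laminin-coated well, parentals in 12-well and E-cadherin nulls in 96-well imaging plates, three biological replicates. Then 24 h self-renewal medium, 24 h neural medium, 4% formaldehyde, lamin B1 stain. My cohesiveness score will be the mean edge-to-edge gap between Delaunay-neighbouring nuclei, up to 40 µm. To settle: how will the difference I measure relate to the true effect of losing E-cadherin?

Nuclear gaps depend on crowding as well as adhesion, so the lines need comparable densities. They might attach or grow somewhat differently, but the plates impose a much larger difference. A 12-well has roughly 3.8 cm² of surface and a 96-well roughly 0.32 cm², so the parentals start near 10,000 cells/cm² and the nulls near 125,000. Poorer null attachment or survival is unlikely to cancel twelvefold crowding.

After roughly two or three doublings, the parentals should form separate colonies, with the 40 µm cutoff excluding most gaps between them. The nulls would normally scatter, but will be at or near confluence, their nuclei pushed together however weakly the cells adhere. Replicates will only repeat this bias. I should use one plate format for both lines, seeding about 3,400 cells per 96-well or 40,000 per 12-well, and confirm similar densities at fixation.

As planned, the measured difference will understate the loosening caused by losing E-cadherin, and could erase it or even make the nulls look more cohesive.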